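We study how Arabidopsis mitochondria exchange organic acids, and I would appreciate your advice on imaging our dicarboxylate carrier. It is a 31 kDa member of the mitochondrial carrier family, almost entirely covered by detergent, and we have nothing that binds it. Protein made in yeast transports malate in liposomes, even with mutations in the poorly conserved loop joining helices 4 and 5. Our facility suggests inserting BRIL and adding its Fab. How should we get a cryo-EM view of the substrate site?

Keep BRIL in reserve, because it adds mass but may flex enough to smear the substrate site.

Your fold matches mammalian uncoupling protein 1, whose helix 4–5 loop has a known nanobody. If the loop lengths are similar, replace yours with that segment, joining without linkers where the superposed backbones agree. Recreate the neighboring residues that support it or touch the nanobody. Give the nanobody NabFab-binding framework residues, then assemble carrier, nanobody, NabFab and the anti-Fab elbow nanobody.

Transfer to plant carriers is untested, so confirm coelution, malate transport and sharp carrier helices before collecting extensively.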